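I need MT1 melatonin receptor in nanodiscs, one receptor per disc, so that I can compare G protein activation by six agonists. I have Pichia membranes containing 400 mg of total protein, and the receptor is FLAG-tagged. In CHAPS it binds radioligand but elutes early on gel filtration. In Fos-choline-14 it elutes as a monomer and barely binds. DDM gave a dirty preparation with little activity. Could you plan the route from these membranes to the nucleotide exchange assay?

First obtain active monomers by combining the detergents, keeping Fos-choline-14 at least equal to CHAPS by weight throughout purification. Your binding results invite a CHAPS-rich buffer, but a four- to fivefold excess of CHAPS brings back oligomers, which you would then load into your discs. Just 0.1% CHAPS preserves binding. It can sit well below its critical micelle concentration of about 0.5% because Fos-choline-14 provides the micelles.

1. Base all purification buffers on 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM D600. Add cholesteryl hemisuccinate at one tenth of the detergent weight.
2. Extract at 2 mg/mL protein in **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v) with 1 mM PMSF. After five minutes at room temperature, spin at 100,000 × g for 45 minutes.
3. Run anti-FLAG capture and gel filtration in **0.1% of each detergent**. Pool the monomers, expecting roughly 600–800 µg from your membranes.
4. If binding needs improving, fix Fos-choline-14 and find the lowest CHAPS concentration that keeps the monomer fraction active.
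5. Confirm particle size by negative-stain electron microscopy, since oligomers can also look uniform and bind ligand.
6. Dilute a sample into 0.1% CHAPS with 0.01% cholesteryl hemisuccinate for saturation binding, precipitating with gamma globulin and PEG before filtration. The apparent active fraction is Bmax (pmol/mg) × mass (kDa) / 1,000,000. Plan on only about a tenth.
7. Compare affinities with those in mammalian membranes, because yeast membranes often give much weaker values.
8. Reconstitute the monomers into nanodiscs and measure nucleotide exchange beside empty discs. Look for roughly tenfold faster exchange with a reference agonist before comparing your six compounds.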